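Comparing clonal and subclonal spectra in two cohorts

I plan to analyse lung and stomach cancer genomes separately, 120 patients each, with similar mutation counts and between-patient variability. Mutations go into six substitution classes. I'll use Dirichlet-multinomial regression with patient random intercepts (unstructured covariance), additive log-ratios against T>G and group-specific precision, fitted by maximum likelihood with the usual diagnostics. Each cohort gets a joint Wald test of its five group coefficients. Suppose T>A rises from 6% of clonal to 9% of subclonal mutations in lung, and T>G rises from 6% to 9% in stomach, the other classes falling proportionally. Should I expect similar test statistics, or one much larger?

You should expect similar statistics. In each cohort, one class rises from 6% to 9% while the rest shrink proportionally, with the same number of patients and comparable counts and variability.

The choice of T>G as baseline might seem to break that symmetry. In lung, only the T>A coefficient moves, by roughly log[(9/6) × (94/91)] = 0.44. In stomach, the baseline itself rises, so all five coefficients move by roughly −0.44. Five shifted coefficients look like more evidence than one, and would be if their errors were independent. However, they share a denominator, and the joint Wald test accounts for the resulting covariance.

Changing baseline is an invertible linear transformation of the coefficients. Your unstructured random-effect covariance transforms with them, and the precision parameters are unaffected, so the maximised likelihood and Wald statistic stay the same. Rewritten against another class, the stomach result is also a single shift of 0.44.

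The individual coefficients will therefore look quite different, but the two tests, each on five degrees of freedom, should give similar statistics, apart from sampling variation.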